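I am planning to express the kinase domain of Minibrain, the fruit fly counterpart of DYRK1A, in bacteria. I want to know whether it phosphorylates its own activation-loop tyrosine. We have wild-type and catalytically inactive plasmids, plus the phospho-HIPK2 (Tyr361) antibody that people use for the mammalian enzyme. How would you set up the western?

Add a third construct with that tyrosine changed to phenylalanine, and load all three equally. On bacterially made, truncated rat DYRK1A, this antibody still gives a band when its target, Tyr321, is replaced. An inactive control hides this because it loses all autophosphorylation. Whether Minibrain behaves likewise is not established, so check your own proteins.

Mutant signal above the inactive lane means you should treat the antibody as not site-specific. Name the residue only if the mutant loses the signal while still autophosphorylating elsewhere. Otherwise, call an activity-dependent band "tyrosine autophosphorylation".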